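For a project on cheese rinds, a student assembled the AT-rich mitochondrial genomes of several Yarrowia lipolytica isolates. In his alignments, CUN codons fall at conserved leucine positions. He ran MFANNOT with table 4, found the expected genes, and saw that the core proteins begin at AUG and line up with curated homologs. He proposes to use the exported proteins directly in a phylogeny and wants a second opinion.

His proteins can go into the phylogeny as they are. The concern with budding yeast mitochondrial annotations arises when MFANNOT is run under table 3. That setting lets it start genes at AUA, which is plentiful in AT-rich flanks, and so adds false residues to N-termini. For a yeast such as Saccharomyces, one therefore finds coordinates under table 4 and translates them separately under table 3.

Here, CUN encodes leucine, so table 4 is the appropriate translation code, and it is also the one he used to find the genes. The setting that admits AUA starts was never in play. A single run has supplied both suitable coordinates and suitable proteins, as his comparison with curated homologs supports. Translating again with table 3 would actually damage the data by putting threonine at leucine positions and methionine at isoleucine positions.

He should finish the ordinary inspection for misannotated introns, truncations and readthroughs, leave table 4 in the records, and go on to build the alignments and the tree.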